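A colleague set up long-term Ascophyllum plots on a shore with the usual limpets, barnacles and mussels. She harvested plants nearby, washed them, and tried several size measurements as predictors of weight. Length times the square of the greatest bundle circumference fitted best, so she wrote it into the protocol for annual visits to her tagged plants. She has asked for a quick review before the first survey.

Calibration data come from plants that are washed, bundled easily and measured once. Monitoring data come from living plants in whatever state that year leaves them. When mussels recruit heavily, their byssus stitches the shoots together. The surveyor must then either include shells in the girth or rip the plant while freeing it. The first produces false growth, and the second causes real loss. Her ranking of predictors could reveal neither.

She should pair length L with the circumference c around all shoots 2–3 cm above the holdfast, for every plant over 10 cm. This needs a fresh calibration of about 200 off-plot plants, measured as they stand and then cleaned and weighed, with ln(weight) regressed on ln(L × c). She can expect something like double the scatter on the log scale, which is worth accepting for a reading that remains possible in the worst year.

Support for this is practical experience without measured error rates, so she should log fouling and check repeat readings. Her original choice remains better wherever shoots dependably come apart freely.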